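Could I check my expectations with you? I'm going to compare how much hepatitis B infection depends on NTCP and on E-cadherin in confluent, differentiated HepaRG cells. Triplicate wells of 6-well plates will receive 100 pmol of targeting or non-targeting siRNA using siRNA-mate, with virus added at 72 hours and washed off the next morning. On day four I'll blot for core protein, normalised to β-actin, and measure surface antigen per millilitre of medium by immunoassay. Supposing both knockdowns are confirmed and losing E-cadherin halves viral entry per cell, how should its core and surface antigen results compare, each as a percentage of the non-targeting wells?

I start with what each number represents. Core divided by actin is roughly viral protein per surviving cell, whereas surface antigen per millilitre is the output of the whole well. Hepatitis B barely spreads in HepaRG cultures, so both should follow the initial entry, provided the wells hold similar numbers of cells.

That makes me wonder whether losing an adhesion protein would strip cells from the plate. If entry halved and 40% of the cells also went, core would read 50% and surface antigen 30%. But these cells are largely non-dividing, are anchored by integrins, and retain N-cadherin and other junctions. A transient, partial knockdown seems unlikely to cause such a loss, which would be obvious under the microscope. Losing 10% would only move surface antigen to 45%.

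My other thought is leftover inoculum, since day four is early for HepaRG and virus stocks are rich in surface antigen. If carryover supplied a fifth of the control signal, a true halving would read as 60%, and if it supplied half, as 75%. Washing removes most input, and residual capsids can nudge core in the same direction, so modest carryover would soften both effects more than separate them. Its actual size depends on your dose and washing, and wells treated with the entry inhibitor bulevirtide would show that floor for both assays.

I would therefore expect core and surface antigen to fall together, each to roughly 50% of the non-targeting wells, or somewhat higher before background subtraction. The blot is the less precise measurement, so I wouldn't interpret a gap of ten points or so. Wash thoroughly, keep medium volumes and collection intervals equal, and check that the monolayers are intact at harvest.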